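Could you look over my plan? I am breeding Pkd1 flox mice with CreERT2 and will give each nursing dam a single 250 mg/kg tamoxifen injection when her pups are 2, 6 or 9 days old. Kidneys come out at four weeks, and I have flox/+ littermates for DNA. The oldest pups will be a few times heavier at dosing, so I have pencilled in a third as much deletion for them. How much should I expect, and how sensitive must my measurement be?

Plan for 1% or less on day 9. Measured deletion can drop from roughly a quarter of alleles around day 2 to about a hundredth after the first week, far more than weight explains. The evidence is limited and the cause unknown, so pilot all three days at Pkd1 itself, using Cre-positive flox/+ pups from several litters.

Run duplex droplet digital PCR with one amplicon inside the floxed region and one outside, at about 100 ng DNA per 25 µL. Percent deletion is 200 × (1 − R/R0), where R is the inside/outside ratio and R0 its wild-type value. Include uninduced controls, whose scatter will probably swamp your day 9 signal.

That ratio can also read too little deletion, because excised DNA may survive as circles that still amplify. At all three ages, confirm with an assay across the recombined junction, calibrated on known mixtures. At 1%, 100 ng contains only about 170 deleted copies, so merge wells until you have at least 100 positives, giving about 10% counting error.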